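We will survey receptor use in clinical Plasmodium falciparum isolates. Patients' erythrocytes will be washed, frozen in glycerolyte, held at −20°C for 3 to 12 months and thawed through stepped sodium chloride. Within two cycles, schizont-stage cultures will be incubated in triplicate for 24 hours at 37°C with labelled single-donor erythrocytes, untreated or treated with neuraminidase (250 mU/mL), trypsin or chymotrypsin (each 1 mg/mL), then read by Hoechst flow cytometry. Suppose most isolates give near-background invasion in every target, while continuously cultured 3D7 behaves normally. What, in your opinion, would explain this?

The most likely explanation is that most parasites died during storage at −20°C. The result would tell you essentially nothing about receptor use.

The deciding observation is the failure to invade untreated erythrocytes. A parasite that depends on sialic acid or a protease-sensitive receptor should still enter untreated cells, then lose invasion after the relevant enzyme. Normal 3D7 behaviour shows that the donor cells, label, enzymes and cytometry work, but 3D7 never went through your storage procedure.

Could freezing simply have selected parasites with different receptor preferences? Proper cryopreservation does lose mature stages and some rings, but the surviving rings generally mature and reinvade, so modest selection would not explain failure in every target. The temperature here is a much larger problem. Glycerolyte stocks need about −80°C or liquid nitrogen. At −20°C, cells sit in concentrated, unfrozen solution while ice recrystallises and chemical damage continues. After 3 to 12 months, I would expect substantial haemolysis and few viable rings, and two cycles would be too short to rebuild a useful parasitaemia. Dead parasites can still stain with Hoechst, so the input count could be misleading.

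Some clinical isolates grow poorly even when fresh, but that is a weaker explanation for failure across most of the panel. The few that do invade may have passed through a severe bottleneck, so their profiles should not be taken as representative.

Change the protocol before collecting samples. Freeze ring-stage samples at −80°C and transfer them to liquid nitrogen for long storage, or assay them fresh in the first cycle. Confirm maturation to healthy schizonts on Giemsa smears, and require invasion of untreated cells well above background before calculating enzyme sensitivity. If samples are already at −20°C, move them to colder storage and test a few for growth, but expect to collect replacements.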